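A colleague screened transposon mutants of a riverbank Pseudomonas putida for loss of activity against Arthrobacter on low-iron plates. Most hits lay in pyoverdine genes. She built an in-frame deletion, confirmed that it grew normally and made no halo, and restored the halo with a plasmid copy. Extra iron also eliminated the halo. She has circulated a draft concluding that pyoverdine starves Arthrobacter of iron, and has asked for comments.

The genetics are sound, but no experiment here exposes Arthrobacter to pyoverdine alone. Another antimicrobial that depends on the pathway would be lost in the deletion, restored by the plasmid and repressed by iron. Siderophores often do starve competitors, and it is not known how often this inference fails, so she should check her own strain.

Above all, she should purify pyoverdine, verify it by HPLC and apply it to the same lawn and agar at doses around those her strain makes. Solvent and iron-saturated pyoverdine are the controls. A slight halo would leave her large one unexplained.

Her remaining mutants deserve a look too. Any that make normal amounts of pyoverdine without inhibiting would separate production from activity, as would a low-iron medium with that effect. She should then follow the activity through fractionation beside the deletion strain, keeping even the most hydrophobic fractions.

Her conclusion can stand if realistic doses match the halo, activity purifies with pyoverdine and iron loading removes it. Meanwhile, the draft should say that an unidentified inhibitor requires this gene and low iron.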